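An antibody modeller would naturally assume that averaging over twenty structures gives a binding score a fair test. Yet the score can perform quite differently when another program builds them, possibly because one builder's structures share errors. Repetition cannot expose what every repeat inherits.

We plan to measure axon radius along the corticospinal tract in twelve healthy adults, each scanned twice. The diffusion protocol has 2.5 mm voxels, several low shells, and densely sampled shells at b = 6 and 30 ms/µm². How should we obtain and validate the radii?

Both scans will pass through one model, which assigns all high-b signal to axons. The estimator is our builder, and the rescans are its structures, so an inflated radius could look validated.

Spherical-mean (SM) and spherical-variance (SV) radii must agree if that model holds, yet can differ systematically while each repeats well. Glia are a plausible, unproven cause. SV cancels their cell bodies, but simulated glial processes raise both radii, usually SM more.

1. Fit spherical harmonics through order six with a Rician likelihood.
2. Average SM and SV within coherent segments, aiming for a signal-to-noise ratio of 100.
3. Estimate parallel diffusivity from shells at b ≤ 6, calculate both radii, and test their paired differences.
4. If neither simulated noise nor plausible diffusivities explain a gap, report both as effective MR radii, without attributing them solely to axons.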